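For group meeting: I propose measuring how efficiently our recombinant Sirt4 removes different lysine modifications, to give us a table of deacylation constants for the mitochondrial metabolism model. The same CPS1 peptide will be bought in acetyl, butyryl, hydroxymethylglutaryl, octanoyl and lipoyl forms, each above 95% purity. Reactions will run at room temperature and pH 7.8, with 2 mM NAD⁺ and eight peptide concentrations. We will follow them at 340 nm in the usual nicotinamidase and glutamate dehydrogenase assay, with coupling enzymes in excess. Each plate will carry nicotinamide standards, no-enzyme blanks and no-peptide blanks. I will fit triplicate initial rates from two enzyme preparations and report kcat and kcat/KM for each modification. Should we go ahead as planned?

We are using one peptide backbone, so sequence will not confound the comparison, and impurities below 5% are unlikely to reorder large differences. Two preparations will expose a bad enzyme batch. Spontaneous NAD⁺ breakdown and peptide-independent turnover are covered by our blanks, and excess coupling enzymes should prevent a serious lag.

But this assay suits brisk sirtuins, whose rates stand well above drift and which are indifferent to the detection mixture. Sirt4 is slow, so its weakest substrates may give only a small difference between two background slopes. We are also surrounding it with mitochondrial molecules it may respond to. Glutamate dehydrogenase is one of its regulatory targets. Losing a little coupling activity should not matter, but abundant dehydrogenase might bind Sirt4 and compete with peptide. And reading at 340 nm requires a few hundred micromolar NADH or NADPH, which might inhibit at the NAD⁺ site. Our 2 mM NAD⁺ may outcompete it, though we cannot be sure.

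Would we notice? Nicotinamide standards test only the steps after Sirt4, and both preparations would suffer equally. We should also ask whether the plate could read too high. Nicotinamide is released in the first chemical step, so a reaction abandoned afterwards gives signal without product. If the peptide provokes that, neither blank will subtract it. I could not predict from structure which modification would do so. It has been reported from experiments with Sirt4, on limited evidence, that the hydroxymethylglutaryl form stimulates NAD⁺ hydrolysis and can overstate deacylation more than twofold. Agreement for acetyl would therefore validate no other entry.

We should buy the peptides but hold the full series until we have compared plate rates with HPLC product rates from the same mixtures, for all five forms at low and high concentrations. A parallel reaction without dehydrogenase and reduced cofactor will address inhibition. Where the mixture is harmless and product is a constant fraction of nicotinamide, we will scale that peptide's constants by that fraction. Any other peptide gets its kinetics measured by HPLC.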